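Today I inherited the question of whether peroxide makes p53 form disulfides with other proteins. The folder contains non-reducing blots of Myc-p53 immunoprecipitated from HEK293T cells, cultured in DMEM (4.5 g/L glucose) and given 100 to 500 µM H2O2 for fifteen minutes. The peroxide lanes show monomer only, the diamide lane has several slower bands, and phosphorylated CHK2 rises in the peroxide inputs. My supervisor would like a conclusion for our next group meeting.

Writing "p53 responds to diamide but resists peroxide" could mistake a property of the medium for a property of the protein. The controls tell me that detection works and peroxide arrived. However, cells raised on this much glucose can activate CHK2 while showing virtually no p53 complexes. In low glucose, I would expect roughly the diamide level. Faster NADPH-driven disulfide removal is the plausible explanation, although it is unproven and the blot evidence is slim.

Simply dosing in PBS will not bring the bands out, so I need fresh cultures. I will split the stock between 1 g/L and 4.5 g/L glucose, try both overnight and several-day adaptation, and treat each culture in its own medium. Each gets peroxide, 200 µM diamide or nothing for fifteen minutes. The untreated dishes will reveal any oxidation from glucose limitation itself.

I will block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide, and immunoprecipitate. Only upper bands that collapse with reductant will count, and my conclusion will state the glucose concentration.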